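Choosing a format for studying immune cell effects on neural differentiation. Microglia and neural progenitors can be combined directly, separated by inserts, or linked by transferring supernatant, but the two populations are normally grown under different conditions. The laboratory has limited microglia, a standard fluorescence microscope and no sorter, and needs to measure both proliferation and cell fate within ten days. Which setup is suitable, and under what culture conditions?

I'd use supernatant transfer onto progenitors in 96-well imaging plates. It stretches scarce microglia furthest, and every nucleus you count is neural. Assuming human cells:

1. Condition in serum-free neural medium, such as DMEM/F12 with N2 and B27, without EGF or FGF2. Add 100 ng/ml IL-34 and 25 ng/ml M-CSF to support the microglia, and first check that they tolerate it for 48 hours. Standard B27 contains corticosterone, which may dampen activation.
2. Collect every 24 to 48 hours from about 50,000 microglia per square centimetre. Spin and freeze single-use aliquots at minus 80.
3. Seed about 10,000 progenitors per well, ideally below passage 10, on polyornithine and laminin. The next day, switch to equal parts conditioned medium and fresh KnockOut DMEM/F12 with 2% B27, changing half every two days. With monocyte supernatant, Neurobasal/B27 can mask fate responses and later passages can lose the glial response, even while proliferation falls. Microglia or your line may differ, so compare both bases before trusting flat fate markers.
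4. Use identical medium incubated without microglia as your control, including any stimulus.
5. Fix one plate on treatment day two after a two-hour pulse of 10 micromolar EdU. Fix another on day eight for DCX or TUJ1, GFAP and DAPI, which will show early fate. Aim for triplicate wells and three microglial preparations, reporting cell numbers alongside percentages.

Inserts are better for unstable factors or two-way signalling, but use more microglia. Choose direct coculture if contact or phagocytosis is the question, starting at one microglial cell per five progenitors in the same medium and excluding IBA1-positive cells from counts.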